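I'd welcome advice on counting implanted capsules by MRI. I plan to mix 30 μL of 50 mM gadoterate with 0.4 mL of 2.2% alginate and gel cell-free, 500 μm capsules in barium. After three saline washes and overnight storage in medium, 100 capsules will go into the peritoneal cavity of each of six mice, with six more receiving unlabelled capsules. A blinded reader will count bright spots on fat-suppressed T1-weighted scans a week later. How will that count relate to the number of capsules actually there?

The count depends on whether the gadolinium is still inside the capsules when you scan. Your mixture starts at about 3.5 mM, so freshly made capsules could look bright. But gadoterate is a water-soluble chelate roughly a nanometre across, and alginate gel has pores large enough to pass many proteins. Nothing anchors it either. Both the chelate and the alginate are negatively charged, and the gadolinium is held too tightly in its macrocycle to join the barium cross-links.

Leakage would be tolerable if it took weeks. With a radius of 250 μm and a diffusion coefficient of roughly 300 μm² per second, however, radius squared divided by diffusion coefficient gives only about three or four minutes. Much of the label will leave in the gelling bath and washes, and the remainder will equilibrate with the medium overnight. Any trace carried into a mouse will be absorbed and excreted by the kidneys long before the scan.

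Both groups will therefore receive effectively unlabelled capsules. These are mostly water and will not stand out as bright on T1-weighted images. Your reader may still mark some spots, such as bowel contents, vessels or incompletely suppressed fat, but these should be about equally common in the two groups.

Before using mice, switch to a label that stays in the gel, such as a gadolinium chelate covalently coupled to the alginate, or iron oxide particles large enough to be trapped, which give dark spots on T2*-weighted scans. Check retention and counting accuracy by imaging known numbers of capsules after a week in medium.

As planned, the count will bear no useful relation to the number of capsules present. Expect only background counts in both groups, even if all 100 capsules are still there and intact.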